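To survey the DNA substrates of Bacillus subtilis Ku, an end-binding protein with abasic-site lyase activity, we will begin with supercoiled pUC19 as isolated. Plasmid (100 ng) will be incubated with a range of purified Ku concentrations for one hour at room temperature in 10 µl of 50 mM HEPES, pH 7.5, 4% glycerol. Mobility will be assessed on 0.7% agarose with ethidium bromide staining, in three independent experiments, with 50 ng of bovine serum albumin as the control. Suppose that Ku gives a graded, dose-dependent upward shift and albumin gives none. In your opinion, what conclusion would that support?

A mobility shift means either that protein is travelling with the DNA or that the DNA itself has changed. The second possibility deserves attention because a contaminating nuclease, or Ku's own lyase acting at an abasic site, could nick the plasmid and convert it to the slower open circle.

Nicking, however, has a different signature. One nick releases all the supercoiling, so increasing activity would transfer material from the supercoiled band to a fixed open-circular position. It would not move the band progressively higher. To account for the result, cleavage would also have to affect much of the plasmid. That is unlikely, since no magnesium is added to support common nucleases, and most molecules in a sound plasmid preparation lack abasic sites for the lyase to cut. A graded shift is better explained by increasing numbers of Ku molecules bound per plasmid.

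Another concern is that plasmid as isolated contains some nicked and occasionally linear DNA, which could supply Ku's preferred entry sites. These are normally minor species and run separately from the supercoiled form. Binding to them could shift their own bands, but could not explain retardation of the dominant supercoiled band.

The result would therefore support the conclusion that B. subtilis Ku binds supercoiled, covalently closed DNA and does not require free ends under these conditions. The albumin control is consistent with this being a property of Ku rather than of added protein generally. The experiment would not establish a preference for supercoils, an affinity comparable to that for ends, or binding at physiological salt. Treating the highest-dose sample with SDS and proteinase K would be a simple confirmation, and should restore the original supercoiled band.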